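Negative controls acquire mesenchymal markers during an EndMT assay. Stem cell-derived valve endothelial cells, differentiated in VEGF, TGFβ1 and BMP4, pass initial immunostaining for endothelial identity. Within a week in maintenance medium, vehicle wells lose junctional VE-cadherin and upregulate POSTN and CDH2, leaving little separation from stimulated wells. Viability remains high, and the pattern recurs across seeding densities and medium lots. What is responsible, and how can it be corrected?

The likeliest cause is the TGFβ1 and BMP4 used during differentiation. Both promote EndMT, so cells can pass initial staining and then drift without your stimulus.

Rederive in E6 with only 100 ng/mL VEGF for six days, continuing that dose in controls. This suits monolayer progenitors made with Wnt3a/BMP4 then FGF2/BMP4. Results vary between labs, so check yield and confirm that controls retain CD31 and nuclear NFATC1, with low POSTN and CDH2, at the endpoint.

Meanwhile, compare untreated, vehicle and 10 µM SB431542 wells for a week, co-staining VE-cadherin and SM22.

- If the inhibitor preserves junctions, a fallback is to include it from purification onward, with 100 ng/mL VEGF, minimal serum and no TGFβ1 or BMP4.
- If separate VE-cadherin-negative colonies expand, contaminating mesenchyme is contributing, so re-sort for CD144.
- If only vehicle wells change, reduce the solvent, keeping DMSO at or below 0.1%.

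Wash out the inhibitor about 24 hours before stimulation, since it blocks TGFβ-induced EndMT, but retain one inhibited group as a baseline alongside vehicle. Should controls still drift, use freshly sorted cells and read out at 48 to 72 hours.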